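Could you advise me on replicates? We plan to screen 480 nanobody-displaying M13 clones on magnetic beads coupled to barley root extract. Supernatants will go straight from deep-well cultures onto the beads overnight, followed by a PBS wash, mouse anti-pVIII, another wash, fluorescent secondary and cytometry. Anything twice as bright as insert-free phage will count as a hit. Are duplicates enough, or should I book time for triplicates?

Before counting wells, consider that one threshold will be judging samples of unknown and unequal concentration. When a stain reports everything left on a surface, a plentiful substance that sticks by accident can look like a scarce one that binds properly. Repeating the measurement just reproduces that bias.

Your cultures will differ in phage yield, and anti-pVIII labels a particle however it came to be on the bead. A prolific nonbinder could therefore pass three times out of three, and the agreement would persuade you to pursue it.

I would spend the first booking on the order of staining. With scFv phage on tissue-extract beads, adding the antibody before any wash can keep background low and level from 10^8 to 10^10 phage/mL. The free phage probably soak up surplus antibody, yet enough signal remains to find binders. That evidence comes from one system, so it needs checking with nanobodies and barley.

Dilute insert-free phage across your expected yields and prepare two sets of replicate wells. Treat one as planned. To the other, add anti-pVIII at 1 µg/mL with the supernatant still present, shake for an hour at room temperature, and only then pellet, wash once in PBS and add secondary. Include a known binder if you have one, in case true signals dim. Adopt the order with the flatter, less variable background, and let its scatter decide between duplicates and triplicates.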